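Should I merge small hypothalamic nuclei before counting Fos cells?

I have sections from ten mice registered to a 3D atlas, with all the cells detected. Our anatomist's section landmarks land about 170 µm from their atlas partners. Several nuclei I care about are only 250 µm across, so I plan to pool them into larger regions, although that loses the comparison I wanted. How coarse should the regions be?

Measure your anatomist and your registration separately on a simulated stack before merging anything. Your cells pass through the registration alone, whereas that 170 µm also contains her marking error. It could be mostly hers, and marking again would miss any consistent misidentification.

Make oblique atlas slices at your spacing, then shift, rotate and warp them like your real sections and alter their contrast. Keep the exact mapping to the atlas, G. Your unchanged pipeline, angle search included, supplies the estimate T. Have her find the landmarks in the unregistered slices, with no hints about sections or results.

With a as the atlas point, s its true slice location and h her click, compare her error |G(h) − a|, the registration's error |T(s) − G(s)| and the combination |T(h) − a|, all in 3D micrometres.

If hers is near 170 µm, your figure probably reflects her limit and does not itself justify pooling. If hers is far smaller, look for misregistration in the overlays. Merge nuclei that even the simulated registration error would blur. For the rest, check real boundaries too, since intact atlas slices flatter the software.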